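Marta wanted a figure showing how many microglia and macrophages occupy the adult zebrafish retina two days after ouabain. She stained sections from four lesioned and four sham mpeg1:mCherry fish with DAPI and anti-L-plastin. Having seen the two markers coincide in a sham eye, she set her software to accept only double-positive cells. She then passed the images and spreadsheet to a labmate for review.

Marta should remove the mCherry requirement and rescore all nucleated L-plastin-positive cells in both groups. Agreement in a sham eye says little about a two-day lesion, where many cells that resemble macrophages lack reporter signal. Her filter discards cells mainly from the injured group and shrinks the difference. Before naming the recovered cells, she should stain adjacent sections for Mpx to find neutrophils, and with H&E to look for vacuoles and ingested debris. Scarce neutrophils and mostly macrophage morphology would support her intended label. Failing that, she should plot total leukocytes.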